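Clear vessels in a brain section seem to say that clotting has not begun. In mice with cerebral malaria, though, live imaging reveals drifting clots while sections still show little. The customary flush before sectioning probably carries the loose ones away. Any preparation that spares only sturdy objects can erase the evidence of its own losses.

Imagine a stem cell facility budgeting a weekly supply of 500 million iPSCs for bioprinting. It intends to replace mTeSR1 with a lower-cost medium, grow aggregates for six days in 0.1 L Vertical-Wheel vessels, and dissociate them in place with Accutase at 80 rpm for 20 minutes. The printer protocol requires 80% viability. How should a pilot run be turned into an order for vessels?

The order rests on cells counted after harsh handling, when the frailest may already be gone. Stirring corresponds to the flush, and cells that burst to the missing clots. A pilot could satisfy the printer's requirement while destroying half the crop, and the facility would buy twice the vessels, believing that it had measured the medium's capacity for growth.

Losses of 30–70% are possible after a medium change, even with viability above that threshold, though evidence across lines is lacking. The counterpart of live imaging is a look before harvest. Pellet 3 mL of suspended culture, digest it without stirring in 1 mL Accutase for 20 minutes at 37°C, and scale the count to the vessel. A harvest far below that figure, after equal enzyme time, suggests shear damage more than overdigestion. Budget on mTeSR1 until the new process sustains comparable recovery and steady growth for three passages, then divide 500 million by its viable yield per vessel.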